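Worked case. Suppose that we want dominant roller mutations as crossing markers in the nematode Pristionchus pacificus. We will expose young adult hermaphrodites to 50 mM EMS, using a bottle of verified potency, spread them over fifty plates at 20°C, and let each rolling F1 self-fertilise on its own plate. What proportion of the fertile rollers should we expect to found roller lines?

Degraded mutagen, the usual anxiety in a screen, is excluded by the verified bottle.

More important is how little DNA replication lies between exposure and the start of the selected animal's life. An altered base may template normal copies for a while before it templates a mutant one. If that happens after development has begun, the animal becomes a genetic patchwork.

A worm could thus roll because of mutant skin cells while making only normal gametes. In C. elegans, only a small minority of dominant F1 candidates from treated adults transmit, probably because of such patchworks. We should suspect a shortfall in Pristionchus too, although its size cannot be borrowed from another species.

The sensible course is to mutagenise young larvae, so that mutations can become fixed while the parent's germline is still multiplying. In C. elegans the target is about L2. Pristionchus develops on its own schedule, so use a pilot plate to find an early feeding stage with a small, growing gonad. Treat these larvae alongside an equal number of adults. For each group, divide the candidates with rolling progeny by all fertile candidates. If the suspicion is right, the larval group should score higher. Adopt whichever stage gives more independent roller lines per parent.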